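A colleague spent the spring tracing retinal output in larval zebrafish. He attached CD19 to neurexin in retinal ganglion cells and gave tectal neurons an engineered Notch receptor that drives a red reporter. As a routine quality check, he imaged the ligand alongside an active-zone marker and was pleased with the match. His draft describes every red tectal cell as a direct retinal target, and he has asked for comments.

The draft's claim is premature. In flies, neurexin ligands can look properly targeted yet label unconnected neurons, probably through leftover ligand at nonsynaptic contacts. He should put the receptor in cells independently known to border these axons without receiving synapses, then reject any ligand that labels them more often than in fish lacking the donor driver. Synaptobrevin and syndecan fusions are the best starting candidates. However, findings differ among labs and may not carry over to fish, so he must put those through the same test before choosing.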